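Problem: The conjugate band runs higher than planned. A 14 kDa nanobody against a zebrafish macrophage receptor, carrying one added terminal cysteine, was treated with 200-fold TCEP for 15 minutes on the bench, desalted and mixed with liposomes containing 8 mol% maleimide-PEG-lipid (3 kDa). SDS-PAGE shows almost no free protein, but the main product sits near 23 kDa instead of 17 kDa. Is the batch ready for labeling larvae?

Suspect three anchors, since (23 − 14)/3 = 3. TCEP can open the buried disulfide, and crowded maleimides capture the extra thiols, so complete coupling is misleading. Repeat with 200-fold TCEP for 5 minutes at room temperature or 15 minutes on ice, and desalt immediately. Use 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. Before blaming PEG migration, run both batches side by side. A shift toward 17 kDa supports over-reduction, and free protein should stay faint. Gels only suggest the count, which mass spectrometry can confirm.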